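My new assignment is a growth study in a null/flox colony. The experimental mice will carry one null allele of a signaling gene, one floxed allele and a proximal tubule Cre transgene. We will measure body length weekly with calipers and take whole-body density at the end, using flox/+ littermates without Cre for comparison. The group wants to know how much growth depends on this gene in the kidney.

I should examine the spine in its own right before assigning any growth deficit to the kidney. With γGT-Cre and floxed Fgfr1, tail and vertebral malformations are common and unexplained, and thin evidence shows excision in spine although long bone is negative. Whether our gene and driver behave that way is something I have to find out.

Our experimental mice are unsuitable for the PCR if their null allele is an excised flox, because every tissue would give the band. I'll take kidney, spine and long bone separately from several Cre-positive flox/+ mice, with Cre-negative controls.

Then I'll score tails and spinal radiographs for the whole cohort, by genotype. That requires two extra groups: Cre-only mice for the transgene, and Cre-negative null/flox mice for the missing copy. Limb lengths will be reported separately, with mineral and hormone values.

Negative, well-formed spines would lower my concern, though bulk PCR can miss rare cells. If I find either excision or malformation, caliper length and whole-body density go down as potentially confounded, and I won't yet call the deficit renal.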